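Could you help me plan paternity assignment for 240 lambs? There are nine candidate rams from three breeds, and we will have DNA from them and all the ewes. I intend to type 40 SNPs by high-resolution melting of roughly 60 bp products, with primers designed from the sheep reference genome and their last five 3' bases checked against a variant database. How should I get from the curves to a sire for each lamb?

Your database check covers only five bases of each primer, and three breeds may well vary under the rest. An animal heterozygous at both the target and a primer site can give a distorted curve, even with the variant at the 5' end. The effect is known in pummelo, so check for it in your sheep. A heterozygous lamb misread as homozygous could appear to exclude its true father.

1. Before ordering, align sequences from the ram and ewe breeds and move both primers entirely off known variants. This step matters most. Design more than 40 assays so that you can afford to discard some.

2. Pilot them on about two dozen varied animals, including the rams. View normalised and derivative curves, and continue doing so for the lambs.

3. Confirm each curve group by sequencing with outside primers. Include apparent homozygotes. Total allele loss hasn't been shown in these assays, but that is where it would hide.

4. Wherever heterozygotes take more than one shape, hold the calls and repeat the unusual animals with a normal heterozygote and both homozygotes. Keep the assay if the difference disappears, and substitute a spare if it remains.

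5. If you cannot spare the marker, sequence about 500 bp centred on the SNP in the odd animal and those controls, using outside primers. For a confirmed heterozygote with a 5' variant, try trimming that position off while preserving the 3' end. This repair is unproven. Run all four DNAs in triplicate with old and trimmed primers separately. If only trimming brings the heterozygotes within replicate scatter of each other, still distinct from both homozygotes, validate the new primer on your pilot animals. Failing that, type the site by sequencing.

6. Compare each lamb, ewe and candidate ram in likelihood-based parentage software that allows for genotyping error. Enter withheld calls as missing, never exclude a ram on one marker, and assign sires using only the assays that passed.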